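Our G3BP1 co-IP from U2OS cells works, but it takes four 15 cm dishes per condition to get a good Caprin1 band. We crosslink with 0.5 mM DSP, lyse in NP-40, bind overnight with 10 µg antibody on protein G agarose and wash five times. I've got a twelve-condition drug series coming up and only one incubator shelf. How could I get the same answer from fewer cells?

I'd aim for one 10 cm dish per condition and put the whole eluate in one lane. G3BP1 and Caprin1 are abundant and bind directly, so needing four large dishes suggests you're losing material along the way.

First check the pellet, because 0.5 mM DSP may tie G3BP1 into networks that spin out of an NP-40 lysate, especially if your drugs induce stress granules. Baits in large RNA-protein assemblies may need as little as 1 to 10 µM to stay soluble. G3BP1 could differ, so try 0, 1, 10, 25, 100 and 500 µM in a six-well plate and blot supernatant and pellet. Take the highest dose that keeps both proteins as soluble as without DSP, scale up at the same cell density and volume per cell, and confirm Caprin1 recovery in NP-40.

If Caprin1 recovery needs the full dose, lyse in about 400 µl of RIPA and sonicate briefly before clearing. At that dose, the DSP should hold the complex together.

Then shrink the IP to 2 µg antibody on 20 µl magnetic protein G beads, keep the overnight binding and do three quick washes. Elute in 20 µl sample buffer with fresh 100 mM DTT for five minutes at 95 °C, since incomplete cleavage leaves Caprin1 in a high smear. Narrow wells and a high-sensitivity ECL substrate will add signal, and a light-chain-specific secondary keeps the heavy chain from crowding G3BP1.

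Before the series, compare the old and new methods on one 10 cm dish each. Blot input, pellet, flow-through and eluate for both proteins. G3BP1 in the pellet calls for less DSP or better extraction, while G3BP1 in the flow-through calls for more antibody or gentler detergent. Good bait recovery with little Caprin1 could mean your antibody competes for the N-terminal NTF2-like domain, so try a C-terminal antibody or pull on Caprin1.

For the real run, include vehicle and IgG controls, normalise Caprin1 to recovered G3BP1 and check that the drugs don't change the inputs.

If the band is still too weak, run batches of four drug conditions, each with its own vehicle. Proximity ligation on chamber slides needs far fewer cells, but crowding into granules can raise its signal, so confirm hits by co-IP.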